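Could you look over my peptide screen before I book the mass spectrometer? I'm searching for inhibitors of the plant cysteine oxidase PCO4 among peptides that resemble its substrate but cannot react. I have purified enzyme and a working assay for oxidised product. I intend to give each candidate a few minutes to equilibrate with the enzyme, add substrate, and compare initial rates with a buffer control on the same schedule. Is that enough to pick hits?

Change the order of addition first. Preincubation with unreactive mimics can make PCO4 several times faster, so a real inhibitor may score as an activator. The suspected cause is a lasting conformational change, and your buffer control cannot cancel it because that enzyme never sees a mimic.

For your main screen, combine candidate with substrate and add them together. Run your original order alongside as a separate condition, with vehicle and unrelated-peptide controls for each. Hold all mixes for six minutes at 25 °C before starting. Reasonable final concentrations are 0.1 µM enzyme, 20 µM substrate and 200 µM candidate, with your usual iron and reductants.

Sample every half minute for the first two minutes, fit the linear portion, and divide each rate by its own vehicle rate. Choose hits whose simultaneous-addition ratio is below one by more than control scatter, then titrate them in that order. If preincubation raises the ratio, suspect priming, and if it lowers it, suspect slow inhibition. A ratio near one can still conceal binding, since some enhancement may remain.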